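How can something accumulate while its signal goes down? I've just read of two ways. In tissue-matrix gels, crosslinks add fluorescence, but the reagents that form them also dim the matrix, possibly by oxidizing it. Subtracting the starting value can then give negative crosslinking.

In brown wood hydrolysate, bacteria add turbidity while bleaching the medium, probably by breaking down its components. Against an uninoculated blank, a growing culture can look stalled. Both corrections remove a background that is no longer all there.

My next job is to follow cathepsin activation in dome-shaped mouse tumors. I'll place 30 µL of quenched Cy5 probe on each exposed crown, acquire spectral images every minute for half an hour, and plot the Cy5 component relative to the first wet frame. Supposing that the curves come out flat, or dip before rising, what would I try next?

I too would be treating an initial background as permanent, and any part that disappears will cancel real gain. My version of the matrix or the brown medium is the drop itself, since intact probe still emits. As it slides off the crown or gets used up, I'd underestimate activation and might call an active tumor quiet.

I can't spin this background away, and zeroing at the dip would discard early activation. But intact probe can be spectrally distinct from activated probe, so I'd unmix it in its own right. I'd take its reference from skin immediately after application, and the activated one from tumor at maximal activation, near 30 minutes, each minus autofluorescence. After checking that the shapes really differ on our instrument, I'd refit every image with both, plus tissue and stage, and replot just the activated weight.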